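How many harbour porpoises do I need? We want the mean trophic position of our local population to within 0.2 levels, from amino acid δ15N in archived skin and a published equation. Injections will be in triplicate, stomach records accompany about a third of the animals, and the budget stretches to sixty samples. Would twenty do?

Best answer: Every animal will pass through the same borrowed constants. Replication shrinks scatter between individuals, but an error in a shared constant survives any amount of averaging. Sixty porpoises could therefore give you a tight interval around the wrong mean. The standard glutamic acid equation can be two levels low in killer whales, which is grounds for suspicion in porpoises.

Spend your first batch on animals with stomach records. Try proline, TP = 1 + (Pro − Phe − 3.1)/4.5, and see whether it approaches one plus the diet-weighted mean prey position. It is plausible in Norwegian killer whale skin, but performs variably in other labs and can misorder species. Even if it passes, uncertainty is about 1.5 levels at position 4, so abandon the 0.2 target. Size the study for contrasts within this population's skin, and pursue slight ones by clustering multi-amino-acid profiles, without counting on threonine.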